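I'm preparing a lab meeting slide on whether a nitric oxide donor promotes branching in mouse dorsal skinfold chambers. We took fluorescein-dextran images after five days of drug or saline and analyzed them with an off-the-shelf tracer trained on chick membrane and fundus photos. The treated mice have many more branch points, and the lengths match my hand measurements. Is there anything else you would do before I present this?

Check your widest vessels first. This tracer can draw one thick vessel as a mesh and count forks repeatedly, inflating counts as much as roughly tenfold while lengths still match. Your drug dilates vessels, so it could mimic new branching.

Have one person mark junctions on raw wide-vessel regions from both groups, treating capillaries consistently. Then magnify the overlays, expecting one centerline per vessel and one marker per fork, and compare automated/manual ratios between groups. If false junctions are common or unequal, count by hand. Evidence for the tenfold figure is slim, so never use it as a correction.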